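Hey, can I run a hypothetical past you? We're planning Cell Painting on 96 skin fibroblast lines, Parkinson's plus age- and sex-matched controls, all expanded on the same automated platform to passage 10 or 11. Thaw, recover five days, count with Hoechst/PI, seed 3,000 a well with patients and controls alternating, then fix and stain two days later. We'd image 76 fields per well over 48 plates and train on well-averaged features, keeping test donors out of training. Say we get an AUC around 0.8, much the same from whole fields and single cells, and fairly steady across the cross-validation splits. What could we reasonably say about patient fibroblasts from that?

Let's start with what the camera sees: cell shape, organelle texture, stain intensity and, in whole fields, how many cells are present. If patient cells had no distinctive morphology, could density alone give us 0.8? We'd need the groups' counts to differ by about 1.2 between-line standard deviations. We seed equal viable numbers after the same recovery and allow only two days for growth, so counting error should mostly add scatter, and a gap that large would need a substantial, consistent difference in attachment or growth.

If density were driving things, we'd also expect whole fields, which show it directly, to beat single cells. They don't. Crowding can alter individual cells, so this isn't proof, but density is an unlikely main explanation. We can check it with nuclear counts from the same images.

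What about recognising donors or plate positions? Held-out donors remove the reward for memorising lines, while alternating wells spreads smooth plate gradients across both groups. With no group difference, we'd expect AUCs scattered around 0.5. Biopsy or banking history could still contribute if it tracked diagnosis, although nothing here indicates that.

We could reasonably say that patient fibroblasts in this cohort carry a morphological signature that generalises to unseen donors and is detectable in averaged single-cell features. A randomly chosen patient would outscore a control about 80% of the time, provided we score by donor. The groups still overlap, and establishing a mechanism or diagnostic value would take further work, including an independently collected cohort.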